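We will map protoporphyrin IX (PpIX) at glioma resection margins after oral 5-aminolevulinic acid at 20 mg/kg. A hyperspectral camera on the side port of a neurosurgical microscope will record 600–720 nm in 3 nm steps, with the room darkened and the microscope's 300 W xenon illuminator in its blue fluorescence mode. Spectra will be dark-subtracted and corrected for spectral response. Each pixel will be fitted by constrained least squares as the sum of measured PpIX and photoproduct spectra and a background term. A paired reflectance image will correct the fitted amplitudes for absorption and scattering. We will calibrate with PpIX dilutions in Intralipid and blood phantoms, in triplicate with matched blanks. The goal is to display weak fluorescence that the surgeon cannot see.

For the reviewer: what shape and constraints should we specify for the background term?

Tissue autofluorescence excited by blue light mostly peaks below 600 nm, so across this window it should form a smooth, falling tail. That makes a nonnegative decaying curve the natural background, and it would be adequate if all the remaining light were fluorescence.

The illuminator makes that assumption doubtful. Xenon emits strongly through the red and near infrared, and blue mode relies on filters to remove that output. Because reflected light is so much stronger than weak fluorescence, even slight transmission could rival the signal of interest. Depending on the filters, this leakage may be flat, structured or rising toward 720 nm. A background forced to fall could not follow a rise, and the fit would tend to assign the excess to photoproducts or the long-wavelength PpIX band, biasing the faintest pixels most.

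Darkening the room deals with ambient light, and dark subtraction deals with detector offset, but neither removes light from the lamp. Spectral response correction only rescales it, and the reflectance correction acts on amplitudes after any misassignment has occurred. Matched blanks would help in the phantoms, although their leakage and autofluorescence need not match those of a resection cavity. A freely flexible spline is also unattractive, since it could absorb the weak PpIX peak itself.

I am confident that the model should allow for leakage, though its size in this microscope is unknown. I recommend specifying the background as the sum of two components, each with a nonnegative amplitude fitted per pixel. One should be a broad decaying autofluorescence tail, with its decay restricted to the range seen in PpIX-free tissue. The other should be a fixed leakage spectrum, measured from a nonfluorescent reflectance standard through the same optics in blue mode and multiplied by the pixel's measured reflectance. The total should not be constrained to decrease with wavelength.

Before displaying weak signals, the authors should apply this fit to PpIX-free tissue of varying brightness and blood content, and set the display threshold above the apparent PpIX it returns.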